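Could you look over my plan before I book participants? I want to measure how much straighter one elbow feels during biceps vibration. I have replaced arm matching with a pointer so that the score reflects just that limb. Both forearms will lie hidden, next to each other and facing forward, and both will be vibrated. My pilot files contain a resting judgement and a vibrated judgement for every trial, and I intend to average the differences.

A pointer won't isolate that limb. With the forearms parallel, vibrating the second biceps cuts the illusion by roughly a fifth, or 2–3°, probably because the brain compares aligned arms. Swing the unjudged forearm outward about 90°, keeping its elevation, and this influence should largely vanish. The evidence is still slim, so pilot both postures with the second vibrator on and off, always vibrating the judged arm. For each person, subtract the two-arm illusion from the one-arm illusion. Expect a gap with parallel arms and very little with one turned out.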